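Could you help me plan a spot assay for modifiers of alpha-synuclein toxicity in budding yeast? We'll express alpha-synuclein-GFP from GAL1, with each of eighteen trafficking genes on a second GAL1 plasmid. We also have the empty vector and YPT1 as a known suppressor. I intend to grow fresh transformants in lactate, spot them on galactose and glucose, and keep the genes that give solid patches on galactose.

A quick reading of those plates could discard real suppressors. In yeast polyglutamine models, a suppressor switched on together with the harmful protein can give just scattered colonies when plated from lactate, yet give even growth after a night in liquid galactose. Whether alpha-synuclein behaves this way is not established, so try both routes before committing all eighteen genes.

1. From one parent stock, make fresh alpha-synuclein transformants carrying empty vector, YPT1 or one candidate. This gives them a shared history.
2. Grow them at 30°C in selective minimal medium containing 0.67% yeast nitrogen base and 2% lactate.
3. Move half of each culture into 2% galactose for one night, and leave half in lactate.
4. Equalize the densities and spot tenfold dilutions of both halves on galactose, with glucose plates to show loading.
5. Compare each strain with the empty vector that took the same route. Count any isolated colonies on the direct spots, since an excess over vector may be a sign of suppression.

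Let this pilot choose the protocol. If direct spotting already gives even rescue, keep your original plan. If rescue is even only after galactose preculture, and the vector stays inhibited, preculture the whole panel. If the vector grows well, examine alpha-synuclein expression before scoring anything. If YPT1 fails by both routes, look at its expression and the induction time.

Should you adopt preculture, describe the result as growth after preinduction. The population can change overnight, so a solid patch does not measure how many starting cells were protected.

Then run all eighteen genes by the chosen route, with both controls on every plate. Retransform those that outgrow the vector, and keep the ones that rescue again while still making alpha-synuclein-GFP.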